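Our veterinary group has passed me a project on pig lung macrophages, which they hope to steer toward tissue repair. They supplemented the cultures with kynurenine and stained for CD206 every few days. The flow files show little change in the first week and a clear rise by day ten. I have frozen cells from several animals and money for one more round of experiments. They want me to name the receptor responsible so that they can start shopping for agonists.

Before I name a receptor, I need to know which molecule is acting. Kynurenine is a known ligand of the aryl hydrocarbon receptor (AhR), but ten days leaves plenty of time for metabolism. Mouse macrophages turn it into quinolinate, the likely cause of their slow CD206 rise. If pig cells do likewise, we could buy agonists for the wrong target.

I will first compare vehicle, kynurenine, quinolinate and the later product NAD+ on days three, six and ten. I will start each metabolite at 20 µM and check that this is reasonable for lung. A mediator should act ahead of its precursor.

Alongside that, I will follow labeled kynurenine by mass spectrometry in cells and medium, and adjust my endpoints to when quinolinate appears. Lung preparations can be mixed, so I will culture the cell types separately and transfer conditioned medium to see who makes what.

Most of the budget goes to the deciding experiment: vehicle, kynurenine and quinolinate, each with and without UPF648, which inhibits kynurenine 3-monooxygenase. I must confirm that quinolinate production falls. If kynurenine stops working while added quinolinate still works, conversion is required. If kynurenine survives a verified block, or the cells make no quinolinate, I will pursue direct signaling or another branch.

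For function, I will measure T-cell suppression, starting near five T cells per macrophage and adjusting until controls barely suppress.

Receptors come last. The proposed route is that released quinolinate activates NMDA receptors, Foxo1 is phosphorylated and lost, and PPARγ is freed to raise CD206. NMDA should then mimic quinolinate and add little to it, while an antagonist or knockdown should remove the effect.

That receptor assignment rests mainly on drugs in mouse cells, and AhR could still contribute. The agonist order can wait until I have checked in pig cells.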